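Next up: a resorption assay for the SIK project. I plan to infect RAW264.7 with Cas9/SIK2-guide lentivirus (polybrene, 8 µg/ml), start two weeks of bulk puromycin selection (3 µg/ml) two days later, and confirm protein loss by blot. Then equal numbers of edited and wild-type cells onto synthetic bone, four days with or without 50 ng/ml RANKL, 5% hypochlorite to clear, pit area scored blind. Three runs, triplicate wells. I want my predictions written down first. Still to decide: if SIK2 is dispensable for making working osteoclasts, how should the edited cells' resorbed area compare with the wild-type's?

Besides losing SIK2, my edited cells will have experienced polybrene, lentivirus, Cas9 and puromycin. Subtracting the no-RANKL wells won't cancel any effect of that history on differentiation, so I need to judge its size.

Infection can activate macrophages and induce interferon, which suppresses osteoclast formation, but that acute response should have faded after sixteen days. Puromycin survivors are resistant, and transduced, selected RAW264.7 cells generally remain able to form osteoclasts. A modest shift is plausible, but a large loss of resorption is unlikely.

I also wonder about drift, since RAW264.7 subclones differ in how well they differentiate. Bulk selection averages over many founders unless very few survive, and two weeks adds only roughly five or six passages. Carrying the wild-type cells alongside would match that ageing.

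If SIK2 is dispensable, I predict about the same resorbed area in edited and wild-type cells with RANKL, and almost none in either without it. With protein loss confirmed, that would show SIK2 is not required in this assay, though other SIKs might compensate. I would plate without puromycin and, before crediting any deficit to SIK2, check it against a non-targeting-guide pool selected the same way.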